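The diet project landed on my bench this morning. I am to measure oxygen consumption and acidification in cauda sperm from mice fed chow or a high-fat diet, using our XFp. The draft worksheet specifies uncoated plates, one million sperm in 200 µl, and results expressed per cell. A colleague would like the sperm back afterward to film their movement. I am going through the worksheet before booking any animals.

The cell number needs changing. One million suits attached sperm, but ours will be dispersed, and the instrument samples a chamber of only 2 µl. Coating the plate would hinder recovery, so I will keep them swimming and use eight million per well, placing about 80,000 in the chamber.

My instinct says that 40 million per ml will turn hypoxic. However, the oxygen lost in a three-minute reading returns during two minutes of mixing and one of waiting, and basal rates should hold for roughly 50 minutes. This loading has only been established in one strain, so I will watch for drift and incomplete rebound, and mix longer or reduce the load if needed.

I will average cycles three to six, then mix each well and count a 10 µl sample. My denominator is sperm per µl multiplied by 2 µl. The full well count would shrink the answer roughly 100-fold, while unnoticed settling would exaggerate it.

Post-run motility is still uncertain. Wells for filming will get no metabolic drugs, and I will keep a time-matched aliquot for comparison.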